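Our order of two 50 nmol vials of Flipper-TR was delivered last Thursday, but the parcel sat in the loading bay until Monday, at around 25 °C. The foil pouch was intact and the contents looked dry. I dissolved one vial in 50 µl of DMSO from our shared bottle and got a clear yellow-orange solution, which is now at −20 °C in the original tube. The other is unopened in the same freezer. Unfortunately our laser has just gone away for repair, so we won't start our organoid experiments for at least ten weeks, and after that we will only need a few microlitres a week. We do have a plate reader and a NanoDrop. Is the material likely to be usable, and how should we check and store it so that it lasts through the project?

Yes, both vials are very likely fine. Four days dry and sealed at 25 °C should do little harm, and a clear yellow-orange solution is what you expect for your 1 mM stock. The weak point is the shared DMSO, which absorbs water. The supplier's usual guidance is about three months at −20 °C once dissolved, so that stock will be near its limit when you start.

1. Leave the unopened vial at −20 °C, dark and with desiccant, until you need it.

2. Thaw the stock once, letting it reach room temperature before opening. Divide it into weekly portions of 3 to 5 µl in small, tightly sealed tubes, and store them dark with desiccant, at −80 °C if available. Tiny aliquots can deteriorate faster, so if you cannot keep them well sealed and dry, keep the original tube and open it only briefly.

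3. While it is thawed, dilute 1 µl tenfold in DMSO and take a NanoDrop spectrum against the same DMSO. Expect a broad band around 420 to 440 nm. Repeat before starting, and treat a changed shape or a loss of more than about 20% as suspect.

4. For a functional check, add 1 µM probe to liposomes or suspended cells in serum-free buffer. After 15 minutes, read the plate with excitation near 485 nm and emission near 600 nm. The signal should clearly exceed both unstained and probe-only wells, since the dye barely fluoresces in water. This confirms staining, but not the tension response.

5. When the laser returns, stain ordinary cultured cells before using organoids. Look for crisp plasma membranes, a lifetime of roughly 4.5 to 5.5 ns depending on the cells and fit, and a drop with hypertonic sucrose.

If the stock passes, keep using it. If it fails or runs out, dissolve the second vial in freshly opened anhydrous DMSO. At 3 µl a week, each vial gives about four months of experiments, so order any further supply nearer the time.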